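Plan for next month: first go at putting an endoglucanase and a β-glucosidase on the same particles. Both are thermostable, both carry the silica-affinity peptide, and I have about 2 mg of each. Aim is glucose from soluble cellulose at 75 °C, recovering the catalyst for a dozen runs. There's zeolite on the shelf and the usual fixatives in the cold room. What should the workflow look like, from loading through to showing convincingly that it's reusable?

I'd adsorb both enzymes through their tags, then crosslink with glutaraldehyde, starting at 10%. Tag binding is reversible and zeolite has no amines, so retention needs a network of links between proteins, which a weak, short, cold treatment can leave incomplete. Pilot with about 50 µg of each per condition, and keep half your stock back.

- Check the zeolite. High-silica types are best, since aluminium-rich ones can shift the pH. Wash it, discard the fines and equilibrate until the pH holds. If binding is poor, switch to mesoporous silica.
- Load 10 mg of zeolite in 0.5 mL of 25 mM phosphate or HEPES, pH 7 to 7.5, rotating for 1 to 2 hours at room temperature. Start at 1:1 by mass, adding more β-glucosidase if cellobiose accumulates. Wash three times and assay the supernatant and washes for each enzyme, using CMC with DNS and pNPG.
- In the hood, resuspend in 80 µL of 25% glutaraldehyde plus 120 µL of 50 mM phosphate, pH 6. Rotate capped for 1.5 hours at 4 °C. Keep Tris out until the quench, then wash well. Your pair may need less, and clumping could restrict cellulose access, so also try 0%, 0.5% and 3%.
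- Ordinary washes won't release the tag, so challenge aliquots with 1 M betaine, pH 6, for three five-minute rounds, assaying eluates and particles. Untreated particles should release enzyme. Choose the lowest concentration that stops elution and keeps both activities through three hot cycles.
- React with 1% CMC in 50 mM acetate at a pH that suits both enzymes, usually 5 to 6, in capped, shaken tubes. Measure glucose by glucose oxidase assay or HPLC, since DNS also counts oligomers. CMC's substituents limit the yield, so use barley β-glucan if you want high conversion.

For reuse, run twelve equal cycles in triplicate, washing between them and keeping each batch in one tube to limit particle loss. Choose a cycle time that gives under a third of the plateau yield, because excess enzyme can hide substantial inactivation. Report glucose per cycle, and assay both activities separately at the start and end.

Include bare zeolite, untreated particles and free enzymes heated for the same total time. Finally, remove the particles midway through one run and keep the liquid at 75 °C. If glucose and reducing sugars both stop rising, you have good evidence that the catalysis is on the particles.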